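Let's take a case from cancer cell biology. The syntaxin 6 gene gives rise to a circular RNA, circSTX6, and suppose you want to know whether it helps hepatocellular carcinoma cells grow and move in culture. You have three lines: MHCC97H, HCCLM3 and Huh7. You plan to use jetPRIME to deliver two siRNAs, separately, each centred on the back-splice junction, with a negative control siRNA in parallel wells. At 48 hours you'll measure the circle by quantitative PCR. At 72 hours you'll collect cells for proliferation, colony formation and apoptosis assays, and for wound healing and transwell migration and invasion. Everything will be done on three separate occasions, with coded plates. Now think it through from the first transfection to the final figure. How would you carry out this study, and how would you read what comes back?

We first ask whether the siRNAs could also silence linear STX6, which contains the same exons. The back-splice joins ends that are not adjacent in the mRNA, so a centred siRNA matches only about ten consecutive bases on either side. That is too little for efficient cleavage, making substantial loss of the parent message unlikely. The design already gives us the selectivity we need.

We transfect each line with each siRNA and the control at equal concentrations and cell densities. At 48 hours we measure the circle with divergent primers spanning the junction, normalised to a stable reference gene; the same cDNA serves for routine confirmation that linear STX6 is unchanged. At 72 hours we seed equal numbers of viable cells for growth curves, colonies, wounds and transwells, using Matrigel for invasion, and stain a portion with annexin V. We run wounds in low serum and keep the movement assays to about a day, so that cell division contributes little. We score the plates before decoding them and treat the three occasions as our replicates.

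The final figure shows knockdown beside each outcome, for both siRNAs in every line. Good knockdown with unchanged behaviour would mean that we detected no requirement for the circle. If both siRNAs reduce growth, colonies, wound closure and transwell passage, we conclude that circSTX6 supports growth and movement in these cultured cells, with increased apoptosis indicating that it also aids survival.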